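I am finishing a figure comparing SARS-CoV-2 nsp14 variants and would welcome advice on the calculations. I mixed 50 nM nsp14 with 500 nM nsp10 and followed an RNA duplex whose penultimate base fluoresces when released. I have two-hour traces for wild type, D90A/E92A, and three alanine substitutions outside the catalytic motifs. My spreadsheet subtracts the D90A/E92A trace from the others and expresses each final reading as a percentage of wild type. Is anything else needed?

Those percentages could make slow variants look healthy while giving others negative activity. Endpoints let slow enzymes catch up, and your subtraction forces D90A/E92A to zero whether or not it cuts.

Its inactivity is disputed. It may give an nsp10-dependent lag and gradual rise with penultimate 2-aminopurine, and its counterpart in a related coronavirus can retain some function. However, it can be silent by FRET or gel even at high concentrations. The positive evidence is slim and the conflict is unresolved, so test your batch as follows.

1. Give priority to finding the source of any signal. Using separately purified subunits, run nsp10 alone, every nsp14 alone, including D90A/E92A, and every pair at matched concentrations. Activity that emerges only in the pair supports intrinsic catalysis. Similar activity from one component points toward contaminating RNase. Wild-type carryover would also depend on nsp10, so this cannot exclude it.
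2. Keep your protein concentrations, and use about 10 µM duplex with 2 mM magnesium at 30°C. Read 2-aminopurine at 380 nm with excitation at 310 nm.
3. Make substrate without enzyme your zero. Measure equimolar free reporter, and convert each reading using (F − F_RNA)/(F_free − F_RNA).
4. Confirm that two hours extends well beyond the wild-type plateau. Your reporter is freed by the second excision, so slower variants should take longer to start rising.
5. Replace endpoints with lags and the linear slopes that follow, dividing each slope by enzyme concentration. A hypothetical variant with 5% activity converts roughly half its substrate in five times the period wild type needs to nearly finish.
6. Order the variants by those measurements. One of your other substitutions could fall below D90A/E92A.
7. Examine the same preparations by FRET or on a gel. In the legend, say whether activity was detected in each assay, and give the conditions and detection limit.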